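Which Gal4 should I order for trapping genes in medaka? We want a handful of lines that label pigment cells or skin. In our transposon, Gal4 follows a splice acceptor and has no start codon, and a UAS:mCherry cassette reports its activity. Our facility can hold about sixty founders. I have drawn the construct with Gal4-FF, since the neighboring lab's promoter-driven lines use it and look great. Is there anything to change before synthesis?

Order it with Gal4-VP16. Your neighbors' Gal4-FF has its own start codon, and it works well that way. Yours would exist only attached to part of a trapped protein, in whatever amount that gene supplies. An attenuated activator probably cannot light the reporter under those conditions, so sixty founders might give you nothing. Gal4-VP16 is toxic when overexpressed, but overt harm has not been evident with trap fusions.

This advice rests on a single zebrafish backbone, so test it in medaka before filling tanks. If you still want Gal4-FF, build both versions and inject them side by side. Start from the zebrafish dose of about 25 pg of plasmid, with and without 25 pg of transposase mRNA. Photograph matched stages, equivalent to a three-day zebrafish, at one fixed exposure.

Embryos lacking transposase should stay dark. With it, a good vector gives fluorescent cells in nearly all embryos, and bright or widespread signal in 20–30%. Raise those bright ones. Drop a dimmer version, because extra founders may not make up for it.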